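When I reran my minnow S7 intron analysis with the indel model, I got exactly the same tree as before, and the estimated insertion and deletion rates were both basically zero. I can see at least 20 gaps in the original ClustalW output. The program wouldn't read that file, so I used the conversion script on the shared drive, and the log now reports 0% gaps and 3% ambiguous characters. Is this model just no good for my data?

The model is probably fine. The conversion script most likely turned your gaps into N or ?, leaving no indels to count, which would explain both the zero rates and the 3% ambiguous characters.

Open the converted file and look at a position where the original has a gap. If it has been replaced, export the original alignment from AliView as FASTA or whichever format you need. If the hyphens are still there, check the file's gap symbol declaration and any setting that treats gaps as missing data.

On rerunning, expect about 3% gaps and rates above zero. The topology may stay the same if substitutions already resolve it well. If it changes, lean towards the branching order with gaps treated as missing, since ClustalW's misplaced gaps can mislead a column-by-column indel model even for similar sequences. If the script was responsible, tell whoever maintains it, since other analyses could be affected.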